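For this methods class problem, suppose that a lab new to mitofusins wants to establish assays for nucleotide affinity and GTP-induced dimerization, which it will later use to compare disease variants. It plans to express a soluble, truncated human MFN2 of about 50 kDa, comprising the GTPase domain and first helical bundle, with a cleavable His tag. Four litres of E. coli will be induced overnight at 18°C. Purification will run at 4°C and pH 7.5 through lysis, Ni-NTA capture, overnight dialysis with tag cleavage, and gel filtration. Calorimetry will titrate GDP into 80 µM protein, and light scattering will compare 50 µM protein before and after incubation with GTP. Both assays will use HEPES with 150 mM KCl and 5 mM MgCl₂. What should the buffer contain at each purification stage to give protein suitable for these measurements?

We would naturally start with salty HEPES and a reducing agent, then finish in assay buffer. Before settling, let's consider whether that could give clean-looking protein but misleading measurements.

A GTPase can carry bacterial nucleotide through purification, and magnesium often tightens its grip. Occupied sites would reduce the GDP heat signal, while preformed dimers could mask the response to GTP. Overnight dialysis should remove weakly bound nucleotide, and gel filtration should separate dimers, but neither guarantees empty sites. Since we only need magnesium for the assays, we can omit it early to encourage release.

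Aggregation could also mimic dimerization, particularly at these concentrations. Cold handling, salt, glycerol and reductant should limit it, and the measurement before GTP will reveal existing aggregates. Adding GDP as a stabilizer would compromise the titration. Finally, imidazole and glycerol could create mixing heats, but gel filtration removes both, while supplying the potassium and magnesium used in the assays.

So we would lyse in 50 mM HEPES, 400 mM KCl, 5% glycerol, 20 mM imidazole and 0.5 mM TCEP, with EDTA-free protease inhibitors. We would load Ni-NTA in that buffer, wash extensively with imidazole at 30 mM, and elute at 300 mM. Cleavage and dialysis would use 20 mM HEPES, 300 mM KCl, 5% glycerol, 0.5 mM TCEP and 1 mM EDTA to remove residual metal. Gel filtration would use 20 mM HEPES, 150 mM KCl, 5 mM MgCl₂ and 0.5 mM TCEP, which also serves for preparing the nucleotides. Everything stays at pH 7.5.

We can be reasonably, though not completely, confident of obtaining monomer that binds GDP and dimerizes with GTP. As our one precaution, we would denature an aliquot of the monomer peak and check the supernatant for nucleotide, because unequal carryover could later pass for a disease variant's defect.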